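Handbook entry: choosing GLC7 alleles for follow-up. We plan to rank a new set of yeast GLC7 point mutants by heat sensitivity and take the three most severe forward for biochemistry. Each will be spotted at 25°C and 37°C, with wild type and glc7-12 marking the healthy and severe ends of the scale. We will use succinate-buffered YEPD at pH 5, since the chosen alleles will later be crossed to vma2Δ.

The severe reference, glc7-12, grows at 37°C on YEPD buffered to pH 5 with succinate and phosphate, perhaps through a reduced need for the phosphatase. Succinate alone could act similarly, and any new alleles that respond would rank as misleadingly mild.

1. Spot ten-fold dilutions of every mutant and both references on our buffered plates and unbuffered YEPD, because one allele's response cannot establish another's.
2. Incubate both media at 25°C and 37°C for at least three days, so that slow growth shows and general sickness is distinguishable from heat sensitivity.
3. Rank each medium separately. Keep mutants that grow at 37°C only with buffer, since that pattern shows suppression rather than reversion.
4. Assay phosphatase function directly, with controls shifted alongside, because restored growth does not establish normal activity.
5. In the later crosses, compare independent doubles with wild type and both singles on one pH 5 plate per temperature. A growing single mutant lets an added defect show.

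Choose the three alleles for biochemistry from the unbuffered ranking.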